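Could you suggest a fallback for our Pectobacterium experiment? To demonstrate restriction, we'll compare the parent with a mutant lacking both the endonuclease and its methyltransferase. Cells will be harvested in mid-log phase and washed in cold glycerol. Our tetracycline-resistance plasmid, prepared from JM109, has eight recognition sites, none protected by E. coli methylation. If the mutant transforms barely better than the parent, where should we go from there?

The first question most colleagues would ask is whether the plasmid can be cut at all, and your eight unprotected sites settle that.

I'd look instead at the assumption that taking away a component takes away its function. Cells sometimes have another way to reach the same end, and an endpoint assay then makes the deleted component seem less important than it is. Knock out COSMC, the chaperone that human cells use in making the Core 1 sugar, and a little staining can survive, probably thanks to its relative COSMC2.

For you, the surviving function would be plasmid destruction. A methyltransferase can keep a Type IV nuclease repressed, so your mutant may start making an enzyme that attacks the Dcm-methylated DNA from JM109. Other barriers would no longer cancel between the strains, and you'd underestimate restriction. The evidence for this is narrow, so treat it as an explanation to test.

Your next strain should lack endonuclease activity alone. Its transformants per microgram over the parent's, with your present plasmid, is the proper estimate. Meanwhile, recover plasmid from both the parent and the double mutant, and put those and the JM109 preparation into the double mutant. A methylation-dependent barrier should let its own through best. Finally, express the methyltransferase in that mutant as you grow it for electroporation, with empty vector in parallel. Look for more colonies from the parent and JM109 preparations, and no change with the mutant's own.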